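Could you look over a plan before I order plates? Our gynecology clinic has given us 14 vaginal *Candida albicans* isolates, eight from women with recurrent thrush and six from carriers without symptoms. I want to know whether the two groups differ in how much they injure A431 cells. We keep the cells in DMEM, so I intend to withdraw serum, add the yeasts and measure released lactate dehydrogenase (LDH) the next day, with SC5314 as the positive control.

Change the infection medium to serum-free, phenol red-free RPMI-1640, both on the cells and in the yeast suspension. Injury requires hyphae and the candidalysin they secrete, and most vaginal isolates barely filament in serum-free DMEM. SC5314 filaments unusually readily, so your control could pass while both patient groups falsely look harmless. Serum is a poor fix because it adds LDH and causes hyphal clumping.

Starve confluent monolayers of serum overnight in RPMI, then add one yeast per 100 cells. After 24 hours at 37°C in 5% CO₂, spin gently and assay the supernatant. Report 100 × (isolate − uninfected)/(SC5314 − uninfected), using controls from the same plate. Expect many isolates to reach only 10–30%.

Support for this comes from a modest set of isolates, so pilot a few of yours. Look for hyphae, healthy uninfected monolayers and signals repeatedly above background. If SC5314 alone responds, question the conditions. Then compare your groups across independent experiments, bearing in mind that symptoms do not reliably predict damage.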